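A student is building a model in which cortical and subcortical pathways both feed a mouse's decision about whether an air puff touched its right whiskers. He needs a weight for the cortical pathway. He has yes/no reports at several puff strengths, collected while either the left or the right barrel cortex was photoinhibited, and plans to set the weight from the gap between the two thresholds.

**Why might that weight be too large?**

Inhibiting one hemisphere can bias answers toward "no" contralaterally and "yes" ipsilaterally. Both shifts widen the gap without reflecting lost sensation.

**What should he collect instead?**

He should compare left, right and simultaneous bilateral inhibition with laser-off trials, including trials without puffs. Bilateral inhibition can cancel the bias, and the remaining, possibly small, loss of psychometric slope should constrain the weight.

**What must he check first?**

Because laboratories report mixed results, he must confirm that false alarms shift oppositely with each side and return to baseline bilaterally.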